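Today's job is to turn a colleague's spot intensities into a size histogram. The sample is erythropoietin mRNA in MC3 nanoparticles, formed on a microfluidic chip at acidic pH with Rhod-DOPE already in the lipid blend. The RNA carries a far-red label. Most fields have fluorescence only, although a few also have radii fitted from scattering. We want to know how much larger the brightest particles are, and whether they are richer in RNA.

Everything hangs on the exponent that converts brightness to radius. A spot eight times brighter is 2.8 times wider if the dye follows area, but only twice as wide if it follows volume. My instinct says that phospholipids belong at the surface. This one, though, is negatively charged and was present while protonated MC3 was gathering up RNA, so it probably got gathered up too. Volume is the better starting assumption.

That mechanism has not been demonstrated directly, but I can measure the exponent in the fields with scattering. I will keep the RNA-positive particles, correct for any evanescent dimming, and take b as the slope of log rhodamine versus log radius. The histogram then comes from r = r₀(I/I₀)^(1/b), anchored to a point (r₀, I₀) on that fit.

The same fit in the far-red channel answers the RNA question. If both slopes are about 3, RNA/rhodamine will barely vary with size, and bright particles simply hold more RNA at the same concentration. Should anyone want surface areas from fluorescence, we will need to put the dye on the PEG-lipid.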